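When building a phage mock community, it is natural to pool genomes by Qubit and expect heavily modified DNA to drop out during library preparation. T4 DNA, whose cytosines are hydroxymethylated and glucosylated, does the opposite in single-stranded ligation libraries (SSLR or xGen). It gets roughly two to three and a half times its nominal read share, most markedly at low T4 input, while the other genomes keep their expected proportions among themselves.

NanoDrop reads T4 about three times higher than the Qubit dsDNA HS assay does. The modification causes much of this disagreement, which roughly halves in the less modified mutant T4-c. The likely but unproven explanation for the read excess is that the modified bases hinder dye binding, so Qubit under-reads and extra T4 enters the pool, although shearing or ligation could also favor T4.

Severe loss occurs with multiple displacement amplification (MDA). After either 0.5 or 1.5 hours, T4's share is roughly a hundred to several hundred times smaller than with ligation, and T4-c is also poorly recovered from pools. Nextera tagmentation gives T4 a share two to ten times smaller than ligation does.

Use single-stranded ligation for mixed DNA viromes. It retains T4 and recovers ssDNA nearly proportionally, with a slight undercount when ssDNA is scarce. Nextera undercounts ssDNA about thirtyfold, and MDA inflates minority ssDNA two- to threefold. Don't treat ligation methods as interchangeable in fecal samples, however. PAU-like phages, whose modification is only presumed, can be about a thousand times more abundant with SSLR than with other methods, including xGen, whereas xGen can recover about twice as much Microviridae as SSLR.

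Qubit pooling still works for ordinary genomes, but don't assume that other modifications or dyes either escape the discrepancy or share T4's factor. Nor does pooling by NanoDrop guarantee proportional recovery: at equal NanoDrop input, T4 gets about half the share that T4-c does.

To check a modified stock, RNase-treat and clean it alongside an unmodified control such as lambda, then read both by NanoDrop and Qubit. If its NanoDrop-to-Qubit ratio stays well above the control's, divide it by the control's ratio to get a provisional factor k. As a first correction, which may be off twofold, predict ligation read shares as k × m divided by the sum of k × m over all genomes, where m is Qubit mass and k is 1 for ordinary DNA.

When T4-like DNA is pooled by Qubit and sequenced by single-stranded ligation, plan for an excess of its reads, and check quantification before blaming the library.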